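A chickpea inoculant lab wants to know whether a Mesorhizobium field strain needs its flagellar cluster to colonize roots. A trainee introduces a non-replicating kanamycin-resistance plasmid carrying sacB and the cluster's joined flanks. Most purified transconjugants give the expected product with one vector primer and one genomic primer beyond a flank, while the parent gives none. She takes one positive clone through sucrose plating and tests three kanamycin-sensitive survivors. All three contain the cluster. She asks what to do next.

**1. What would be wrong with quickly concluding that this strain needs another kind of donor?**

That conclusion would mistake ordinary reversion for failure to recombine. An integrated plasmid can leave through either flank, giving the original sequence or the deletion. Even with equal odds, three wild-type colonies in a row will turn up one time in eight. Unequal recombination or slower mutant growth can make that more likely.

**2. When would changing donors be justified, and which observation decides this case?**

Some strains give no detectable first crossover with a suicide plasmid, and their natural antibiotic resistance can hide the failure. More picking or more sucrose is then useless. A replicating donor, with a removable resistance and color cassette between the arms and sacB plus another color outside, should give recombination longer to happen. Here, however, most transconjugants give a product joining vector to genome. The first crossover is easy to obtain, so changing systems would only add cloning, a Flp step and a scar.

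**3. How should she finish the deletion?**

She should continue the standard procedure with a larger sample. First, she grows several junction-positive clones separately without kanamycin, including clones that integrated through each flank if available. Next, she plates dilutions on the sucrose medium she has already used and patches about fifty survivors with and without kanamycin. She tests the sensitive ones by PCR across the deletion, using primers outside both flanks, and with a second pair inside the cluster. She purifies clones that give only the deletion product and confirms them by sequencing. Finally, she checks swimming in soft agar and measures root colonization alongside the parent. If the larger sample is still entirely wild type, she should examine whether the deleted region includes something needed for growth.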